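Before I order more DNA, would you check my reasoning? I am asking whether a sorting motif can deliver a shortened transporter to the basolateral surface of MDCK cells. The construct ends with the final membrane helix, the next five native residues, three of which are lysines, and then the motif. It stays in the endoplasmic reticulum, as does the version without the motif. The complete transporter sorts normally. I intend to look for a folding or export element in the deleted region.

That is the right next step. A motif can look falsely inactive when a cut strips away the basic residues that seat the last helix, but your three native lysines are still there, so there is no lost flank to repair. Add back successive portions of the tail, each with and without the motif. Measure delivery against the complete transporter and an endoplasmic reticulum marker. Once you have a version that exits, compare its basolateral fraction with that of its motif-free partner to see whether the motif directs sorting.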